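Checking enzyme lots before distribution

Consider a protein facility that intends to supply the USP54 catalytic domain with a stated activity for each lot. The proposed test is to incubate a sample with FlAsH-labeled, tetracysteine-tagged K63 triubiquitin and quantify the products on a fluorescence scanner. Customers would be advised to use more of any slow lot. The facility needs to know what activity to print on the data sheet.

This test can make a sound lot look weak. FlAsH labeling hinders cleavage of K63 triubiquitin by this domain, possibly through the dye attached to the chain. Before recommending larger doses, digest native, tag-only and labeled chains in parallel, using identical buffer, 3 µM substrate and 300 nM enzyme, and stain the timed samples with Coomassie. Similar rates justify keeping the label. Otherwise, a usable replacement is triubiquitin with TAMRA–maleimide on one cysteine at the proximal ubiquitin's C terminus, purified and checked likewise. The facility should print the native-chain activity until a fluorescent substrate passes.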